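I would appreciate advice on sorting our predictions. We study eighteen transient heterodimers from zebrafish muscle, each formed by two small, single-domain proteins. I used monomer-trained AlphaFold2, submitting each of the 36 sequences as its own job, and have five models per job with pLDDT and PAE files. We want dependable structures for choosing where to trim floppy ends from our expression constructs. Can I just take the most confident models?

Yes, you can. Confidence becomes a weaker guide when monomer-trained AlphaFold2 is given two chains together and you need to know whether it docked them properly. Both can be well folded in a wrong pose, and interface energy after constrained relaxation may then discriminate better, although labs' results are mixed and it needs checking on solved complexes. Each of your jobs contained one sequence. There is no predicted interface to score, and local structural reliability is exactly what pLDDT was trained to estimate.

I would proceed as follows.

1. Rank the five models of each protein by mean pLDDT and take the highest. Long flexible tails lower the mean, so do not reject a protein on that number alone.
2. Plot pLDDT along the sequence. Values above 90 indicate very high confidence, and values from 70 to 90 generally indicate a reliable backbone. Stretches below 50 are often disordered, and their coordinates should not be interpreted.
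3. Inspect the PAE plot. A compact domain should appear as one block of low predicted error, with edges close to where pLDDT falls away.
4. Superimpose the five models on that block and confirm that they agree about the first and last helices or strands.
5. Place each cut a few residues outside the confident core, without interrupting secondary structure. Compare the boundaries with a solved homologue if one exists.
6. Keep conserved terminal segments and any already implicated in binding, because a tail that is flexible alone can fold against its partner.
7. Express two or three boundary variants at small scale, with the full-length protein as a control. Check solubility and behaviour on size-exclusion chromatography, then confirm that the trimmed protein still binds.

The files you already have are enough to design these constructs.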